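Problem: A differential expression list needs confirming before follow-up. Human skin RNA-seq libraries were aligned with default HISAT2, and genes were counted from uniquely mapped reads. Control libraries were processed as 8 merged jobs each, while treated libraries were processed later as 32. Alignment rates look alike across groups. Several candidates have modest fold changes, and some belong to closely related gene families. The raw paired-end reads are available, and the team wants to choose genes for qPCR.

Possible cause: Treatment is confounded with chunk count, which affects the reads admitted to the count table. Every HISAT2 process reuses the splice sites it has already found. These appear chiefly to supply extra placements, so a smaller chunk finds fewer competing hits and lets more ambiguous reads through a uniqueness filter. Similar alignment rates offer no reassurance, because such reads align in either case.

Relative to a whole-library run, splitting on this scale can remove around a tenth of secondary alignments and add one or two percent to unique reads. The gap between two chunked groups will be smaller, but it need not be spread evenly among genes, so normalization may not remove it.

Action: Make the alignments comparable before choosing genes.

1. Confirm from the logs how many independent aligner processes handled each sample. Node counts can understate this.
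2. Run one representative library unsplit, in 8 chunks and in 32. Both splits are needed because the effect does not scale linearly.
3. Evaluate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Investigate opposite or much larger changes than those described.
4. Link unique reads across runs by name and mate, tally changes of chromosome or position, and compare mismatch rates.
5. Recount the candidate genes in all three runs. The input reads are identical, so any differences are computational.
6. Most importantly, realign both groups with one consistent layout of a few multithreaded processes. Repeat the expression analysis and select targets from the new list.

Limits: Evidence for the overall sizes is sparse, the mechanism is unconfirmed, and effects on particular genes must be established in step 5. Combining `--no-temp-splicesite` with a common junction list ought to remove the dependence on chunking, but this is untested. Repeat steps 2 to 4 with those settings in every run before adopting it.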